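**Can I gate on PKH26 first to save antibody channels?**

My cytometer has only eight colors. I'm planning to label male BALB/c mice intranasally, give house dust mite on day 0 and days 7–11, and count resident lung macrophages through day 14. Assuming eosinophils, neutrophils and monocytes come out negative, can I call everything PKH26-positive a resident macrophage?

**Best answer**

No. During challenges, the CD11b-positive dendritic cell gate also goes positive for a while, even as those three populations stay essentially blank. Inspect it on, say, days 8 and 11, alongside same-day saline mice with dye and allergen mice without it. The latter define your cutoff.

Expect roughly 80% initial labeling in alveolar and interstitial macrophages alike, and compare each with its own early sample. Spend a channel on CD68, separate the low dendritic cells from the high macrophages, and read PKH26 last.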